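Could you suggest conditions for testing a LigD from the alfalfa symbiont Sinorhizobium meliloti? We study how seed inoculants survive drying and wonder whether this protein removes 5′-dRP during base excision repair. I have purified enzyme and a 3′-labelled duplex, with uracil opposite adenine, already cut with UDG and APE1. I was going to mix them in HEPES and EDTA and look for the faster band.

Give the enzyme a chance to fill the one-nucleotide gap. Bacillus subtilis LigD, unlike Pol β, needs that step before detectable release, so your buffer could hide activity even though the lyase chemistry is metal-independent.

Replace EDTA with 0.6 mM MnCl₂ and compare no nucleotide, 10 µM dTTP and 10 µM UTP, counting adenylated and sealed products too. Also anneal a gapless nick whose downstream strand carries an extra, unpaired, 5′-phosphorylated deoxyuridine. Treat it with UDG alone and assay without nucleotides. Whether your homologue needs filling is unknown, so let these substrates decide.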